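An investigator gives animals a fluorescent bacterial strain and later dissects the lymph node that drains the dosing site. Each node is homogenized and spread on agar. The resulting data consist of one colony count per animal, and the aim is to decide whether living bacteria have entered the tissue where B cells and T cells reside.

Count bacteria by compartment across whole stained sections, and culture matched nodes alongside them. The need for both follows from what goes into the tube.

A dissected node carries A live bacteria in attached tissue, including lymphatics, S in the capsule or subcapsular sinus, B in B-cell zones and T in T-cell zones. With recovery efficiency r, the colony count is

C = r(A + S + B + T).

Entry concerns only B + T, which this sum cannot isolate. Even when B + T is nearly zero, A + S can supply hundreds to a thousand colonies, though that figure is thinly supported and needs measuring for each organism. Trimming is unlikely to eliminate either term.

The terms must therefore be observed separately. Section untrimmed nodes at several depths, stain with B220, CD3 and DAPI, tile through the margins at about 40×, and tally intact bacteria. From each animal's tallies, calculate (B + T)/(A + S + B + T). Imaging a fraction f of N bacteria gives about N × f sightings, so sparse loads need more sections. Because images cannot establish viability, culture remains necessary.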